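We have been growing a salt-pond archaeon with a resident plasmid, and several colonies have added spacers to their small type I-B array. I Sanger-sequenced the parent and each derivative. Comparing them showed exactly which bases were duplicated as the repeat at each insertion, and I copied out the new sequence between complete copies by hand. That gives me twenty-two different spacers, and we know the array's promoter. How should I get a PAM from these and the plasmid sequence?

You can go straight to mapping. Spacers need their ends corrected when software has guessed a repeat from a handful of copies and left some of it in each spacer. Real targets then look mismatched, and flanks are read from the wrong place. Your boundaries come from observed duplications of the whole repeat, so that guess was never made.

1. Write each spacer in the direction of transcription, and align its entire length to both plasmid strands. Try unmatched spacers against the chromosome, with its arrays masked.

2. Keep unique, exact or nearly exact matches, counting each site once.

3. Record ten bases before and after each site, on the strand with the spacer's sequence.

4. Plot base frequencies for each side against the plasmid's overall composition. For type I-B, look immediately 5′ of the sites for a motif shared by several independent spacers.

Because these spacers are newly acquired, the motif describes what the acquisition machinery selects. Test whether it also supports interference by comparing transformation with target plasmids carrying the intact or an altered motif.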